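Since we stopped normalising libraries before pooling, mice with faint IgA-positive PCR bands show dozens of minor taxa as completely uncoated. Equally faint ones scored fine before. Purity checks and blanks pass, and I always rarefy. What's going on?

Your faint libraries are probably now getting far fewer reads than their negative partners, which can skew scores despite rarefying. The likely reason is that denoisers such as DADA2 lose rare variants in shallow samples, and rarefying can't restore them, so taxa retained in the deeper negative fraction look completely uncoated.

1. Plot the number of uncoated taxa against each mouse's log2(IgA+ reads / IgA- reads), using raw counts. Expect the affected mice at the bottom of the range.
2. Confirm by subsampling a good positive library's FASTQs to a faint one's depth and reprocessing. The zeros should appear.
3. Repool your existing libraries at equal molarity and resequence, keeping each mouse's fractions together.

If you can't resequence, subsample to equal depth before denoising, score only taxa above an abundance floor, and treat the remaining zeros as below detection. Compare groups with and without the raw depth ratio as a covariate. If their ratios barely overlap, report the comparison as confounded.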